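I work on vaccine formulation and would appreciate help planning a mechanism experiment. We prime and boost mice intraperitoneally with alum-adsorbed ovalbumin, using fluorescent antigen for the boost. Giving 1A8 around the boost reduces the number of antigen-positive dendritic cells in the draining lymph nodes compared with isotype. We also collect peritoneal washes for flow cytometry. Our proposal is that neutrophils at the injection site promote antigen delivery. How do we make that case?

Your case depends chiefly on what happens to eosinophils in those washes. Alum attracts them in large numbers, and during type 2 inflammation they can carry enough Ly6G to be lost under 1A8. Showing that neutrophils vanished would therefore leave a second explanation standing. Little of the depletion evidence concerns the peritoneum, so test it directly.

First, take washes from boosted animals that have had no 1A8 and measure eosinophil Ly6G, setting the threshold with a fluorescence-minus-one tube. Resident cells from unimmunized mice may not be representative.

Second, define both granulocytes independently of Ly6G. The dosing antibody hides that marker, and dumping Ly6G-positive events would remove susceptible eosinophils from your control counts. Use CD11b, Siglec-F and high side scatter for eosinophils. For neutrophils, use CD11b with intermediate Ly6C after excluding Siglec-F-positive cells, monocytes and macrophages. Sort each population once and inspect its morphology on a cytospin.

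Third, determine total eosinophils, neutrophils and CD4 T cells per cavity, since percentages shift whenever one population disappears. Express each percent loss as 100 × (1 − treated count / isotype count). If eosinophils are maintained while antigen delivery falls, your proposal has support.

Fourth, if eosinophils are reduced, immunize additional groups receiving anti-CCR3 or its matched control. Establish that neutrophil numbers are unaffected and that eosinophil depletion is at least as deep as with 1A8. This arm is needed whether 1A8 removes eosinophils directly or neutrophils normally help recruit them, which counts cannot distinguish.

Finally, compare the lymph node results. Normal delivery after anti-CCR3 favors a neutrophil contribution. Reduced delivery with both antibodies leaves it unresolved, and giving 1A8 to mice that already lack eosinophils can expose a separate role. If neither reduces delivery this time, neither population appears required at the depletion reached, so consider CD4 T cells and IL-13.

Until then, describe the finding as reduced antigen delivery after anti-Ly6G, with both granulocytes remaining candidates.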